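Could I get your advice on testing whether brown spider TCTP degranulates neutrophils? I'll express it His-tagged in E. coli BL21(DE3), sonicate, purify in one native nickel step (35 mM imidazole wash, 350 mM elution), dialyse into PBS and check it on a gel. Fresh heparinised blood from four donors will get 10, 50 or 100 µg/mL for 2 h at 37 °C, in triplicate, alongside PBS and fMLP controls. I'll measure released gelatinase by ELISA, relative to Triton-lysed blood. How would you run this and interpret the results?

Let's follow what travels with the protein. Sonicating E. coli releases abundant endotoxin, which commonly survives one native nickel step, is retained during dialysis and is invisible on a Coomassie gel. Whole blood supplies LPS-binding protein and CD14, and neutrophils release gelatinase granules very readily, so roughly 1 ng/mL of endotoxin can give a response within two hours.

At 100 µg/mL TCTP, we would reach that with just 0.001% contamination by mass, which this preparation will probably exceed. The contaminant also rises with protein dose and should work in all four donors. Neither PBS nor fMLP would expose it.

We should therefore expect gelatinase release even if TCTP is inactive. I would add a Triton X-114 column wash and a polishing step, remove residual detergent, and measure endotoxin with spike recovery, aiming for roughly 0.01 EU/mL or less in the blood. Alongside it we would run an identically purified irrelevant His-tagged protein, protease-digested TCTP, and TCTP with a TLR4 inhibitor, using LPS to confirm the blockade. Release that survives cleanup, exceeds the irrelevant protein, disappears on digestion and occurs without cell lysis would support TCTP-driven degranulation. We would then need isolated neutrophils to show that the action is direct.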